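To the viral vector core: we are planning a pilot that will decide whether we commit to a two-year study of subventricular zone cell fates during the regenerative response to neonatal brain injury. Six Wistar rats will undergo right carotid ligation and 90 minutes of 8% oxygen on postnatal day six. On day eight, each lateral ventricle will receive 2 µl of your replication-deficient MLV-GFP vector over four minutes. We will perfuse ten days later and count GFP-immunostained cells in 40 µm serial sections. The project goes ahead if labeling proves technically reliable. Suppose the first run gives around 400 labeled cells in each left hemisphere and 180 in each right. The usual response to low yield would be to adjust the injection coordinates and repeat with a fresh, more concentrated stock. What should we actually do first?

The informative result is the difference between sides. Both ventricles receive the same stock, so low titer cannot by itself explain 400 cells on the left and 180 on the right. Random misses would not consistently favor one hemisphere. Swelling could displace or compress the right ventricle, so delivery remains a candidate, but these counts give no direction in which to move the needle.

The right is also the injured side, and MLV integrates only in cells that divide during the hours it remains infectious. Two days after hypoxia-ischemia, the dividing population may be depleted or not yet rebounding. Labeled cells may also die, or be lost with infarcted tissue, over the next ten days. A perfectly delivered vector could therefore produce this result. Calling it low yield assumes that both sides offered equal numbers of targets and retained them equally, and neither has been measured. A stronger stock might raise the counts enough to pass the pilot while leaving a two-year study labeling at the wrong time for the regenerative response.

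The left hemisphere cannot settle this, because it also experienced hypoxia and differs in injection side and possibly order. Uninjured animals can. If they show the same asymmetry, the technique needs attention. If they label evenly and reproducibly, the deficit depends on injury, and an independent measure of division would help separate a shortage of targets from poor access or later loss.

An injury effect is the likelier reading, held with moderate confidence, and its mechanism remains open. The first step should be to repeat the injections with stock and coordinates unchanged in sham-operated, normoxic pups alongside injured littermates. A few additional pups from each group should receive EdU on day eight and be perfused two hours later, to show how many dividing cells each subventricular zone offers the vector.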